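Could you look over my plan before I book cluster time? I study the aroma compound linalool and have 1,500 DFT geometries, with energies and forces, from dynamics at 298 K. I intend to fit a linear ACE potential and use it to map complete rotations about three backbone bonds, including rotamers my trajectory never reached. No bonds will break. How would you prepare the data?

The customary preparation, mean-centering, tells ACE that separated atoms are as stable as linalool. Even with every bond intact, that can turn an unvisited barrier into a trough.

Instead, compute isolated carbon, hydrogen and oxygen in their ground spin states with your existing DFT settings. Lock the one-body terms to those energies. Fit the forces alongside each total energy minus its atoms' summed references, without recentering or an intercept. Accept slightly worse test errors. Support for this choice is still narrow, so verify one complete rotation against DFT before mapping the others.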